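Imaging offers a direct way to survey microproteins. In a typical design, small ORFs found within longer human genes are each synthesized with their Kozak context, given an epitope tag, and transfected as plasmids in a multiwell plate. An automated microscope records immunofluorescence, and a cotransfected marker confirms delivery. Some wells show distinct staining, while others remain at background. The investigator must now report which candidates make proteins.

Scoring every dark well as noncoding could discard real microproteins. Ribosomes may bypass an internal ORF's start once native upstream sequence is removed, and that sequence's help can exceed the cost of its AUGs. Rebuild negatives with the complete native leader, both intact and with upstream AUGs mutated, then compare staining and mRNA against the originals. Retest by plasmid transfection, because the improvement can fade with delivered mRNA and reverse in lysate. How often this rescue works is unknown, so treat dark wells as unresolved until retested.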